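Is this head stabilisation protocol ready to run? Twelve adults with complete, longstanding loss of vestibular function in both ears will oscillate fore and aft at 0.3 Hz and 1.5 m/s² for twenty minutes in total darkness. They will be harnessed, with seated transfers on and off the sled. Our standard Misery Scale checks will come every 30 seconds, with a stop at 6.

Falls are the first concern with this group, and your harness and transfers cover them. Your stop rule does resemble a risky one, in which the unused steps of a symptom scale are counted as reaction time. Steps can pass in seconds. In susceptible riders, this motion can turn mild nausea, a 6, into vomiting within half a minute, for reasons unknown, so one must stop earlier or expect vomiting.

But that escalation needs motion sickness to develop in the first place. Sickness from physical oscillation depends on working vestibular organs, which your participants lack, and darkness removes any visual trigger. Run the protocol as written, with your usual checks and your usual stop at 6.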